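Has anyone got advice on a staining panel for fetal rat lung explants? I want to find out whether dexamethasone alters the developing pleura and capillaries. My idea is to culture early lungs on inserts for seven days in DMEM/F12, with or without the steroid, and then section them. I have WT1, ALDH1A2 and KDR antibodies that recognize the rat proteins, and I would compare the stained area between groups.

Test that panel on untreated explants first. In E12.5 mouse lungs grown for about a week in RPMI with serum, those very markers fail to reproduce their in vivo patterns, even in controls. That is an impression from micrographs, and whether it carries over to rats or your medium is unknown. If it does, your stained areas may not represent pleura or capillaries. EMCN, ACTA2, TAGLN and POSTN hold up well in the mouse cultures, so add a rat-reactive EMCN antibody as a vessel candidate.

Grow several independent controls for seven days. Process them with uncultured rat lungs at a stage equivalent to mouse E14.5, where the three markers work in mice, and with others matching the explants' total age. Stain them in one batch and score blind. If the young uncultured lungs fail, work on the staining. If the older ones change as the explants do, consider age.

Measure steroid effects only with markers that label the proper structures in both cultured and uncultured controls. If none reliably identifies pleura in culture, take that question to uncultured lungs.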